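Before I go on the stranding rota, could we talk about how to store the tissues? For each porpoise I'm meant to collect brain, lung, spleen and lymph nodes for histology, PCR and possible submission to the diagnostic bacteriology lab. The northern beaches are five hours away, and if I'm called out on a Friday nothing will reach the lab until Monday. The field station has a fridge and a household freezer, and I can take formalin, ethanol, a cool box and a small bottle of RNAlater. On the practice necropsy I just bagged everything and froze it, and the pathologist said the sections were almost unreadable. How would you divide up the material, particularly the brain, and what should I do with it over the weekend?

Split each tissue three ways, and never freeze the histology portion, because ice crystals wreck sections.

Take bacteriology samples first with sterile instruments, bagging 2 to 3 cm blocks separately. Keep them chilled in the cool box, then the fridge, until Monday.

For PCR, refrigerate pieces under 5 mm in five to ten volumes of RNAlater. Freeze spares, and skip the ethanol.

For histology, put 1 cm slices in ten volumes of 10% neutral buffered formalin at the beach, and leave at room temperature.

Swab the brain on opening, then halve it lengthways. Sample cerebrum, cerebellum and brainstem from one half for PCR and culture, freezing the remainder. Fix the other intact in a lidded bucket (about three litres) for one to two weeks.

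Porpoises can carry Brucella, so wear gloves, eye protection and an FFP3 mask when sawing, and warn the lab.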